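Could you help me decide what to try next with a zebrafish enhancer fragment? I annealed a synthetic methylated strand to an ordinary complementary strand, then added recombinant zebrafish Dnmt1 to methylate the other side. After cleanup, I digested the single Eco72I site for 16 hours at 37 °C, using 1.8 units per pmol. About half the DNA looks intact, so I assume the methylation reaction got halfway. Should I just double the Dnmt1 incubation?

Your starting duplex is hemimethylated, so it could give that gel even if Dnmt1 did nothing. At your dose and time, Eco72I cuts very roughly half of such DNA, with the methyl group on either strand. It cuts unmethylated DNA completely, and strong protection takes both methyl groups, however close one sits to the cleaved bond.

Before changing the incubation, do this:

1. Assemble your fragment from synthetic strands in all four states: unmethylated, top only, bottom only and doubly methylated.
2. Digest them beside your treated sample, matching cleanup, dose and time. Require complete cutting of the first and essentially none of the last.
3. Measure the cut fraction, h, of the standard matching your starting duplex. This lane matters most, since one half is a loose estimate that may not hold for your fragment.
4. Measure the sample's cut fraction, C. With no unmethylated duplex present, conversion is approximately 1 − C/h.

If h is 0.5, halfway conversion would give 25% cutting. If C matches h, you have no detectable conversion, so check the Dnmt1 and its cofactor first.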